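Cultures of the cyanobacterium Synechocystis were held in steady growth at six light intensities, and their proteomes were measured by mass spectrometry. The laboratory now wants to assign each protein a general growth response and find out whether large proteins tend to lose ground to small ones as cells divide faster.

Combine slopes from every suitable Synechocystis dataset. Each measured slope equals the general response plus study-specific effects plus noise, so one light series can give wrong signs and obscure or invert the size trend.

Laboratory scaling factors become intercepts after taking logarithms, so fit ln(copy fraction) against growth rate separately per dataset. A slope k with standard error SE has precision 1/SE², and weighting by precision gives Σ(k/SE²)/Σ(1/SE²).

Whatever error survives dilutes the correlation with protein size. Recalculate using progressively larger random subsets of conditions; strengthening without a plateau suggests that dilution persists.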